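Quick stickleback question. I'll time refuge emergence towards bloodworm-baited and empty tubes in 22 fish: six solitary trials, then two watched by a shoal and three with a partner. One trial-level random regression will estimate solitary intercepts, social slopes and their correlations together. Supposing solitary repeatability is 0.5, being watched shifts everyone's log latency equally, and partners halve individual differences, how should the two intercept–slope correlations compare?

Each slope is a fish's social log latency minus its solitary value. If partners halve individual differences, a fish one unit slower than average ends up half a unit slower, so its slope deviation is minus half its intercept deviation. Taken exactly, that is a correlation of −1. Being watched gives every fish the same slope, leaving no slope variance to correlate with anything.

Could regression to the mean make both look negative? With repeatability at 0.5, it would push that way if you subtracted observed solitary means, but your joint model separates trial noise from the underlying intercepts. With 22 fish and few social trials, the intervals will still be wide.

So expect a strongly negative partner correlation, often estimated at −1, and no real relationship under watching. Strictly, the watched correlation is undefined, and the software may report a singular fit with almost any value, even ±1. The contrast will be clearer in the covariances, which should be negative with a partner and near zero when watched.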